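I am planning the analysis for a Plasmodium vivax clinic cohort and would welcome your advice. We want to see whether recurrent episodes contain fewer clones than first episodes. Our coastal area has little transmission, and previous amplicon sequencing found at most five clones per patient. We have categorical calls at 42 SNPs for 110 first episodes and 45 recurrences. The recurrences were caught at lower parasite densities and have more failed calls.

Estimate clone numbers with THE REAL McCOIL's categorical method, and settle maxCOI before comparing episodes. A roomy bound looks neutral, yet where transmission is low it can let wholly homozygous, single-clone samples receive very high estimates. Samples with many missing or minor-allele calls are most exposed. Your recurrences could therefore look more complex merely because they amplified poorly.

First, use your sequencing maximum of 5 as maxCOI for both groups, with M0 at 2.

Second, list missing, heterozygous and homozygous minor-allele fractions beside every estimate. For an estimate of m clones, average 1 − p^m − (1 − p)^m over called loci, where p is allele frequency. Observed heterozygosity far below this makes the estimate suspect, although related clones also lower it.

Third, repeat with caps of 8 and 20 and different starting values. Homozygous samples that shoot upward are artifacts, whereas strongly heterozygous samples stuck at 5 may justify a higher cap.

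Support for this comes from simulations with known maxima, so report whether your group difference survives the reruns.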